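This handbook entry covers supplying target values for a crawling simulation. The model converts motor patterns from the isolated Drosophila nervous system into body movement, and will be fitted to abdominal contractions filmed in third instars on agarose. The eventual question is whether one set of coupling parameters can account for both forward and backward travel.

Phase targets come from contractions repeating over consecutive cycles. Free larvae supply long forward runs, but their rare reversals mostly end within two waves. Poorly constrained backward targets could let shared parameters pass unchallenged.

1. After filming forward crawling, tie one dental floss filament around the thorax, because this elicits backward runs, reportedly of 3–10 waves. Begin by indenting without cutting.
2. Check about ten larvae for 2 min each before, with and after the tie, since reliability in your stock is unknown. Require three-wave bouts and recovery, and log the fraction responding.
3. Allow 30 s for settling on inverted 0.8% agarose, then film for 1–2 min at 30 frames per second.
4. Track denticle bands A1–A8, whose spacings give A1–A7 contractions. Take phases from multitaper coherence with A7 at the dominant frequency.
5. Express targets in cycle fractions, because larvae cycle backward about three times faster than isolated preparations.
6. Mark the backward targets as induced so that modellers know their origin, and fit the shared parameters to both directions.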